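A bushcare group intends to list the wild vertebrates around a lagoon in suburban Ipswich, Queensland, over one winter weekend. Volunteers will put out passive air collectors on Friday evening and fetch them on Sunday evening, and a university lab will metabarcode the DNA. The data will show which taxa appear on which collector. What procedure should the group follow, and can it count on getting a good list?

The final list is the union of many short ones, one for each collector and primer pair. It can grow in three ways, and the procedure follows from them.

First, each collector can contribute more taxa. This depends on both what lands and what extraction recovers, so stickiness is a poor guide. Dry cotton gauze with DNeasy Blood & Tissue delivers around twice the taxa overall of smaller paraffin gauze on a different mount with Zymo Quick-DNA, the kit that suits paraffin best. The benefit belongs to the combination, and it mostly vanishes if the cotton also goes through Zymo.

Second, more collectors can be added. Each catches only part of what is in the air, and the total has not levelled off at twelve.

Third, primers can complement each other. If two pairs together find S taxa, Mamm02 or V12S-U alone finds about 2S/3, so adding the other lengthens the list by about half.

That gives these steps.

1. Hang eighteen sterile 7.5 × 7.5 cm cotton gauzes on steel rings for the two days.
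2. Extract each one whole with Blood & Tissue, allowing an hour for lysis.
3. Add 50 µL of elution buffer, wait five minutes and spin, then elute with another 50 µL.
4. Amplify separately with V12S-U and with Mamm02 plus a human blocker, in triplicate for 40 cycles.
5. Pool the triplicates, sequence them and take the union of the detections.

Is this sure to work? No. The advantage is established for two-day winter sampling in a Queensland urban wetland, so it is reasonable to expect at this lagoon, but even this workflow overlooks some wildlife. The bench settings are usable without having been shown to beat others. The explanation is also undecided, with paraffin interference and cotton's greater area and different mounting both possible. None of that alters the choice: use cotton with Blood & Tissue, and present the result as a minimum list.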